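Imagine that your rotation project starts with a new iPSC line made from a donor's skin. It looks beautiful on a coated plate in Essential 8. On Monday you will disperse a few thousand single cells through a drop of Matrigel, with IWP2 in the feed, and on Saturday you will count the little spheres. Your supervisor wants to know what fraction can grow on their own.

You will reach for ROCK inhibitor, and you should. But when cells sit far apart in gel, many die anyway. Now look at what Essential 8 leaves out: albumin. So on Monday, give them both one percent serum albumin, weight per volume, and ten micromolar Y-27632, along with your two micromolar IWP2. That buys you roughly the survival of ten percent CloneR. We don't know the mechanism, and experience varies from lab to lab. Test your donor's line in triplicate with inhibitor only, albumin only, both, and CloneR.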